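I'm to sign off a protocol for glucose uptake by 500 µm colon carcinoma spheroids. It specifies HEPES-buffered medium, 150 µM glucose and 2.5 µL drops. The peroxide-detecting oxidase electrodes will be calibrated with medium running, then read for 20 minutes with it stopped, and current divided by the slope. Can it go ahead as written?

The slope is being borrowed from conditions in which the detected product washes away. Take away the washing, and any such sensor may count old product as fresh substrate. Here a few micromolar of hydrogen peroxide could rival the entire glucose signal, so these large spheroids might use most of their glucose while appearing to use hardly any.

I won't sign yet. These electrodes measure peroxide, and whether enough accumulates to ruin direct calibration varies by setup. I'll add an enzyme-free, hydrogel-coated electrode per drop, plus tissue-free drops. A relatively small enzyme-free current and accurate blanks, allowing for evaporation, would clear the protocol.

If peroxide is substantial, I'll rewrite it around a glucose-and-peroxide model: measure peroxide clearance separately, record for hours, and fit two exponentials to the evaporation-corrected current. Uptake will come from the glucose rate constant, minus the enzyme's part.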